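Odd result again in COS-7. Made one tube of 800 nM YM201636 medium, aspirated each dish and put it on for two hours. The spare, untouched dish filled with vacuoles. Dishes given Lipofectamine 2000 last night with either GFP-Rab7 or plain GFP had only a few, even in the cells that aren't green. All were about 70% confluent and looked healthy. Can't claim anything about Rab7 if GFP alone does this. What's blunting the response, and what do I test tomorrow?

The likeliest culprit is leftover Lipofectamine taking the drug out of solution. YM201636 can precipitate with transfection reagents, and one aspiration leaves residue, so every cell in the dish would get a lower dose, green or not. Wash at least three times with warm complete medium before dosing.

Your result doesn't establish the mechanism. Nearly all cells take up cationic lipid, which collects in the very endosomes and lysosomes that should swell and could alter their behaviour. The other candidates are a response to plasmid DNA and, if only the transfected dishes had Opti-MEM or a medium change, their different feeding history. The shared tube and vacuolated spare show that the drug is active.

Set up matched wells tonight: untouched, medium changes only, Lipofectamine alone, your usual GFP transfection, and GFP with half the lipid and DNA, washed off after four hours. Tomorrow, wash one set three times and only aspirate a duplicate set. Add 800 nM YM201636 from one tube of fresh medium, keeping a DMSO partner for each. Give two extra washed wells of the usual transfection 2.5 µM YM201636 or, if you have it, 100 nM apilimod. Take phase images at zero, two and four hours, looking for crystals or particles absent from the DMSO partners, and score the percentage of vacuolated cells blind, counting green and non-green separately.

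If washing restores the response, carryover was the problem. If lipid alone blunts the response, it's the reagent. If only the full transfection does, it's the DNA or the complexes, which cells handle differently from free lipid. If medium changes suffice, match the feeding across dishes. Rescue by more drug or apilimod suggests reduced drug availability or sensitivity, whereas no rescue points towards compartments that can't swell normally.

If three washes aren't enough, add more before raising your working dose. Then try less lipid, an early wash and waiting 48 hours, replating the day before treatment. Failing that, use electroporation or a stable line with low expression. Compare Rab7 with GFP only once the GFP control vacuolates like untouched cells, since even a fraction of the dose can give a few vacuoles. If you just need to know whether Rab7 is on the vacuoles, stain for the endogenous protein in untransfected cells.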